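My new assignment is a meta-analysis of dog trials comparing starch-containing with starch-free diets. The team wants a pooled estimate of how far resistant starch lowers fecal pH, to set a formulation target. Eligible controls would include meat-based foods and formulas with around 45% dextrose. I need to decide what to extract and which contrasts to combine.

I should pool only tolerated diets, so I'll extract stool quality, intake and weight for every arm. Beagles on that much dextrose have diarrhea and high fecal pH. The pH could reflect the illness, or the removal of fiber and resistant starch. Among versions of one corn recipe, pH doesn't track resistant starch, and total short-chain fatty acids and microbiota are similar. Labs' results diverge, so I'll check dose responses within each trial. I'll request missing tolerance records, report arms with diarrhea separately and build our target from the healthy arms.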